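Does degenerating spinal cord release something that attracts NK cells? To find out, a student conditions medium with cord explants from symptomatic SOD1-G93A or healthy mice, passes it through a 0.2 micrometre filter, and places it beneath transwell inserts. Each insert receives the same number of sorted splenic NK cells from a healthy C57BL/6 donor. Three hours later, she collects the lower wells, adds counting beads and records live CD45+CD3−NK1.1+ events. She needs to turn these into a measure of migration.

Start with how an event enters the gate. Every CD45+CD3− population contributes its cell number, N, multiplied by its NK1.1-positive fraction, f:

Gated cells = N(NK) × f(NK) + N(other lymphoid) × f(other lymphoid) + N(myeloid) × f(myeloid).

In dissociated symptomatic cord, the last term can grow, because microglia and F4/80+ macrophages may themselves express NK1.1. The sum can then rise without any extra NK cells. Labs disagree on this, so a cord suspension needs its own check with CX3CR1, F4/80 and NKp46.

Here, the medium was filtered, so no cord cells entered the wells. The only cells supplied were sorted NK cells. The second and third terms vanish, and f(NK) is close to one. The usual gate therefore measures what she wants:

Migrated NK cells = gated events × beads added ÷ beads recorded.

Percent migration = 100 × migrated NK cells ÷ input NK cells.

She can compare diseased and healthy conditioned media directly, using unconditioned medium as the baseline. No further lineage markers are needed.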